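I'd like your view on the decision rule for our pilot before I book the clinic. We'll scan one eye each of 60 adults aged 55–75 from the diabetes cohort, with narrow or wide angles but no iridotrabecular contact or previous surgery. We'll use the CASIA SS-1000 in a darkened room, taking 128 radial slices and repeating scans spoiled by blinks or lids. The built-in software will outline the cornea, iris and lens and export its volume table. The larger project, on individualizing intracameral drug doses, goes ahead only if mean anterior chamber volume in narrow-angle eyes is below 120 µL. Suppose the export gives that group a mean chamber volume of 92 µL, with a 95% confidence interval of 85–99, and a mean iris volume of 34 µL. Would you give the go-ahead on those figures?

The figures clear the threshold comfortably, so the decision depends on whether the exported volume is the space the rule refers to. A drug injected into the anterior chamber mixes with aqueous bounded by the corneal endothelium, the front of the iris and the lens within the pupil. Those are the surfaces the software outlines.

Adding the iris volume would give 126 µL and reverse the verdict, but the iris is tissue behind that boundary, and its volume is not missing chamber fluid. Even if the export had wrongly included it, the correction would lower the result. Iris binding, aqueous turnover and exchange with the posterior chamber may matter to the eventual dosing model, but they do not alter this anatomical criterion.

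The scanning beam bends at the cornea, which would distort raw dimensions, but the instrument corrects for that refraction. It is also strongly attenuated by the iris pigment epithelium, a limitation that bears on iris volume far more than on the clearly visible chamber boundaries. With no iridotrabecular contact or previous surgery, there are no closed recesses or implants to confuse the outline. Any error in a narrow recess involves only a thin rim of fluid, while 128 slices and repeats for lid artifacts give ample coverage.

In darkness the pupil widens and the peripheral iris thickens, so the volume may differ somewhat from that under clinic lighting. However, the true mean would have to be about 30% higher to reach 120 µL, and even the upper confidence limit falls 21 µL short, far more than lighting should explain. Age and diabetes can thicken the lens and make the chamber shallower, but that is real anatomy in the chosen population, and 92 µL is plausible for narrow angles. Using one eye per person also avoids an artificially tight interval from paired eyes.

On those figures the larger project should go ahead, with high confidence, and the clinic can be booked with the rule unchanged.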